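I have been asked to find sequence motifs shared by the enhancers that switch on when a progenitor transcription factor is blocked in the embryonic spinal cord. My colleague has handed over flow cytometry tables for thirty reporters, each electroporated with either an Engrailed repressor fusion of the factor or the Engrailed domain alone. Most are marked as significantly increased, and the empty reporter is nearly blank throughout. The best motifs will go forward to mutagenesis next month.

My motifs will only be as good as that list. Such fusions can raise unrelated enhancers roughly two- to fourfold, which a blank empty reporter cannot rule out, so I could end up mining bystanders. First I need an enhancer from a spinal cell type the factor does not control, run in the same backbone alongside the candidates under both effectors. I will divide each candidate's fusion-over-control fold change by that enhancer's. Only candidates that rise significantly, with a ratio clearly above 1 in two independent experiments, will enter the motif search.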